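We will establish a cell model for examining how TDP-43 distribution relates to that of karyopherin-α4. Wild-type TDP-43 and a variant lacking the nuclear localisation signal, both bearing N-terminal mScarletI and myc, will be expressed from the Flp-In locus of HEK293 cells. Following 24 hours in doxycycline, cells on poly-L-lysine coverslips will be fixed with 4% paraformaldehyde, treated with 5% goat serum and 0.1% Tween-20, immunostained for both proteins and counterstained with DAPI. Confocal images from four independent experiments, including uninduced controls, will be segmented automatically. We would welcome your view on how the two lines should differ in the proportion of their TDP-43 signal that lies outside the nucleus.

TDP-43 shuttles between nucleus and cytoplasm, but is mainly nuclear because karyopherin-α/β complexes recognise its localisation signal and import it, while RNA binding helps retain it. Removing the signal greatly slows import, so newly made protein accumulates in the cytoplasm. Expression from a single Flp-In locus should give moderate, comparable levels in the two lines, and 24 hours is enough for the difference to develop.

One might ask whether the tag could dictate localisation. To do so, it would need to carry targeting information or mask the import signal. Neither mScarletI nor the myc epitope has a targeting sequence, mScarletI is monomeric, and the signal, at about residues 82–98, is separated from the tag by the folded N-terminal domain. Both constructs also share the tag, so it should not account for or erase their difference.

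The variant line should therefore have a clearly larger proportion of its TDP-43 outside the nucleus. As rough estimates, I would expect 10–25% of tagged wild-type protein to be cytoplasmic, against well over half of the variant, with some nuclear signal remaining. The contrast will be sharpest in the mScarletI channel, since a TDP-43 antibody also detects the mainly nuclear endogenous protein. Uninduced cells of both lines should show predominantly nuclear staining and little mScarletI. Four independent experiments should readily resolve a shift this large, providing a suitable basis for comparing karyopherin-α4 distribution.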